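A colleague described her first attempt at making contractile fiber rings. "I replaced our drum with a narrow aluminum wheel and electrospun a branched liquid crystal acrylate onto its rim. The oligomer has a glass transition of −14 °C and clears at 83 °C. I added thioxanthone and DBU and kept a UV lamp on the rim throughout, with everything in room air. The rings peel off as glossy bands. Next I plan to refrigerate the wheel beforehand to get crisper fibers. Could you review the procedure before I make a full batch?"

I would warm the wheel to about 50 °C for the next run. Refrigerating it sounds sensible, since cold slows flow, but your oligomer would still be above its glass transition. On a wheel, just as on a drum, the fibers keep merging and losing alignment until they gel. Warmth can shorten that interval enough to outweigh the extra flow, probably because propagation is faster, reactive ends move more freely and oxygen inhibits less.

Aim an infrared lamp at the rim and check its surface temperature. Keep the chamber near 26 °C. Your clearing point leaves a comfortable margin, but remeasure it for each new uncured batch and stay below it. Supply 365 nm light at about 0.4 W/cm², and recalculate the rotation rate to give a rim speed near 8 m/s.

Make the formulation gel quickly too. Use 8–16% thioxanthone and 12–20% DBU by oligomer mass, starting near 0.3 g/mL in chloroform. Keep building spinnability from short diacrylates and a tetrathiol, since long linear chains dilute the reactive ends. Hold R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5. Shorter precursors need more branching and more concentrated solutions.

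Then vary precursor length to scan the crosslink density, (4 − 3R)/(2Mn + RM), where Mn and M are the precursor and tetrathiol molar masses. Around 0.9–1.4 mmol/g is a reasonable first target. Sparse networks lose alignment, and very dense ones hardly contract.

The evidence for heating is qualitative and limited to one chemistry, with chilling untested and no established optimum. Before the full batch, therefore, spin matched rings with the heater on and off. Wash them in dichloromethane, then check fiber shape by electron microscopy and alignment by polarized microscopy, because either can fail alone. If they are fused or weakly birefringent, suspect slow curing first. Confirm the better condition by X-ray scattering and load-free thermal cycling.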